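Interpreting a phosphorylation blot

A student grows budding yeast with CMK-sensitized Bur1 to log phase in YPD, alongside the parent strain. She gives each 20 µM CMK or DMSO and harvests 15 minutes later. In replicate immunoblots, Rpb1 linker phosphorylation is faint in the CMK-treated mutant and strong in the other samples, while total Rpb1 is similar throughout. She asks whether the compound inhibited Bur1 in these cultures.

Bands like these reflect the balance between phosphate addition and removal at the moment of harvest. When a kinase stops working, phosphatases continue, and its substrate's signal falls.

Liquid CMK experiments can mislead when they run long after a single dose. Phosphorylation may partly return by 60–90 minutes, around one cell cycle, so late blots and growth curves can understate sensitivity. For that reason, growth is tested by spotting dilute cells on about 10 µM CMK agar, where arrest can last for days, and long liquid treatments may need redosing every 20–30 minutes.

This student harvested at 15 minutes, well before recovery is expected, so the ordinary analysis applies. She divides each phosphorylation signal by total Rpb1, then divides each strain's CMK value by its DMSO value. A ratio well below one in the mutant and near one in the parent shows that CMK inhibited the sensitized Bur1. Her question requires neither plates nor extra doses.

Laboratories differ on how well inhibition persists, so she should run a time course if she later extends the treatment.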